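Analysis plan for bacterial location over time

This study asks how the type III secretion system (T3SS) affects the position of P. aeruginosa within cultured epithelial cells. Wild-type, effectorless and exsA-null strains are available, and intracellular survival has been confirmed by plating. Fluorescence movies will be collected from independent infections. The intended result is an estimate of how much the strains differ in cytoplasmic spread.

**Labels.** Wild-type and effectorless bacteria will carry T3SS-promoter GFP. Only the exsA-null strain, which cannot activate it, will carry arabinose-inducible GFP. Inducing every strain could understate the contrast by reducing secretion and spread while the null remains vacuolar.

**Validation.** Because support comes from one background and construct, we will first measure wild-type spread under each label. We will also compare density-normalized gels of proteins secreted after 2 mM EGTA, crossing inducible plasmid carriage with arabinose exposure. Similar host death will not count as validation.

**Acquisition.** Infections will use a multiplicity of 10, with 200 µg/mL amikacin and propidium iodide from 3 hours. Null wells will receive L-arabinose to 1% at 3.5 to 3.75 hours.

**Outcome.** Hourly from 4 to 20 hours, we will divide dye-excluding invaded cells showing spread by all dye-excluding invaded cells. Brightness will not be compared across promoters.

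**Interpretation.** Reporter estimates undercount vacuolar bacteria and will apply only to the T3SS-expressing population. Whole-population claims will require inside/outside antibody staining of parallel fixed wells.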